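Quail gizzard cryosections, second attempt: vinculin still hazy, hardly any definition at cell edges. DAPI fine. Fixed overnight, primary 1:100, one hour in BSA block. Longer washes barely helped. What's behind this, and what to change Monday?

My best bet is overfixation, assuming that was overnight in formaldehyde. Crosslinking can mask vinculin in the dense plaques along the smooth muscle membrane, leaving mostly diffuse background while DAPI looks fine. That would also explain why washing barely helped.

On Monday, try retrieval on your existing sections: 10 mM citrate, pH 6, for 15 to 20 minutes at 90 to 95°C, then cool in the buffer. Use charged slides and dry them for at least an hour first so the sections stay on. Permeabilize in 0.2% Triton for 10 minutes, block in 5% serum from the secondary's host, and incubate with primary overnight at 4°C.

The next suspect is excess antibody, since gizzard is rich in vinculin and 1:100 may be too strong. Run 1:100 and 1:400, each with and without retrieval, plus a no-primary control for each treatment. Edges appearing after retrieval point to masking, while better contrast at 1:400 points to concentration. If the no-primary sections are equally hazy, you have autofluorescence or secondary background. An unstained section separates those: move to far red if it glows, or dilute or replace the secondary if it's dark.

Blur can also be optical, because these cells are only a few microns wide and overlap in thick sections. Cut at 5 to 8 µm and use a confocal with an oil objective if you can. Judge bundles cut transversely, where you should see beaded rings around each cell. Longitudinal bundles give streaks that can look indistinct even when staining works.

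If retrieval fails, snap-freeze fresh gizzard unfixed and fix the sections for 10 minutes, comparing acetone at minus 20°C with 2 to 4% PFA at room temperature. Start that on Monday if you have tissue, as it's the likeliest route to crisp edges. If even those are hazy, change the antibody to one known to recognize chicken vinculin, such as hVIN-1.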